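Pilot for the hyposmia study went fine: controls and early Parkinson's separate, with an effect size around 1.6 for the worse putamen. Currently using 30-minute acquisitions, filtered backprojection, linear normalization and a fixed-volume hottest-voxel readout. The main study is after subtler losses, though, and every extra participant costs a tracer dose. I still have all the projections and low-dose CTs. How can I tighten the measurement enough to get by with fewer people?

I'd first remove predictable variation between people, then optimize the reconstruction, all using your pilot data. Sample size scales with variance, so a 15% smaller SD at the same group difference saves about 28% of participants.

Start by modeling age and sex, and plot control binding ratios against DET, the determinant of the native-to-template transform in millimeters, which should be larger for smaller heads. Striatal volume grows only as roughly intracranial volume^0.4, so linear normalization leaves small heads with oversized striata, and a fixed volume samples just their hottest core and inflates their values. Multiply your hottest-voxel volume by DET^0.6, keeping the masks comfortably larger than that. The gain on your camera is uncertain, so check that the trend weakens and the control spread narrows. With a large control set, DET as a covariate is an alternative. Use a large reference region, such as whole brain excluding striata, thalami, brainstem and ventricles, since a small occipital region adds noise.

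Next, check the projections for motion and reconstruct with OSEM, CT attenuation correction and resolution recovery, adding scatter correction if you have the windows or a model. Around 80 to 100 updates with a 6 to 8 mm filter is a reasonable start. Check CT alignment, and judge by effect size, because higher ratios can come with greater spread. The CT can also guide normalization independently of tracer loss.

For subtle disease, try a posterior putamen readout, since hottest-voxel selection favors surviving tissue and can hide early posterior loss. Putamen-to-caudate ratio and asymmetry are useful secondary measures because the reference cancels.

Compare only a few prespecified pipelines, bootstrap the paired differences in effect size, and lock one before the main study. If you have gated or dynamic frames, split them to estimate counting noise, or use binomial thinning of the projections. Longer scans help only if that noise is substantial. Keep injection-to-scan time consistent and the radius tight.

Don't power on 1.6, because only some hyposmic participants will have a deficit. At 80% power and two-sided 5% significance, an effect of 0.5 needs about 64 per group, and 0.6 about 45. Enriching for persistent, severe hyposmia may save more doses than any processing change.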